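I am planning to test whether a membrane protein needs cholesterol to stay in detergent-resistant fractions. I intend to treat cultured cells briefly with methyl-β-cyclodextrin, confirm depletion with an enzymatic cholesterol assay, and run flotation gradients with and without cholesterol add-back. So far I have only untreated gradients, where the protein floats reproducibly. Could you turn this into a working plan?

A quick reading would credit any rescue to replaced cholesterol, or dismiss a flat cholesterol result as a failed treatment. Both can be wrong. Gentle extraction can reduce phosphatidylcholine and sphingolipids and dislodge proteins without visibly changing bulk cholesterol, and extra cholesterol may compensate. Reports are inconsistent, so establish what happens in your cells.

1. Run vehicle, treatment, add-back and time-matched recovery in three or more independent experiments.
2. Pellet detergent-free postnuclear membranes at 100,000 × g for one hour. Measure protein and cholesterol, and blot total target and flotillin.
3. Above all, quantify phosphatidylcholine and sphingolipids in chloroform–methanol extracts of every condition by mass spectrometry. Using amounts per milligram of protein, calculate each lipid's loss as 1 − treated/vehicle.
4. Whatever cholesterol does, run the gradients and score buoyant over total signal for both proteins.

Selective cholesterol loss, with cholesterol and flotation both restored to baseline, supports your hypothesis. If the losses are broader, describe a cyclodextrin-sensitive effect reversed by cholesterol loading, then lower cholesterol by an independent route.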